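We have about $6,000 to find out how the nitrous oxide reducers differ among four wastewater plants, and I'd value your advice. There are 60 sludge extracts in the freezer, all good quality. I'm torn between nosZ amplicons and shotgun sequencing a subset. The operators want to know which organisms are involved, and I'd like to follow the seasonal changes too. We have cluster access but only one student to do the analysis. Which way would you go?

I'd shotgun sequence about 24 extracts, using six matched dates per plant spread across the year. Clade II nosZ often dominates in activated sludge and is unevenly covered by primers, so amplicons could miss important reducers. Genomes also give more reliable names, because nosZ can be horizontally transferred.

Get quotes first, but I'd budget roughly as follows:

- Spend $4,000 to $4,500 on metagenomes, aiming for 10 Gb each with paired 150-base reads.
- Use about $1,200 for 16S amplicons on all 60 extracts, classified against the wastewater database MiDAS. These can follow the genera you identify between shotgun dates, although genus membership doesn't guarantee nosZ.
- Keep the remainder for failed libraries.

To keep the student's workload manageable, work in two stages:

- First, search reads against curated clade I and II NosZ references with DIAMOND and normalize to single-copy genes. This should give a comparison of plants and seasons within a few weeks.
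- Then co-assemble and bin by plant with nf-core/mag, name the genomes with GTDB-Tk and map reads back. Check which carry nosZ without nirK or nirS, since these are candidate net consumers of nitrous oxide, allowing for genes missing from incomplete genomes.

Search the unbinned contigs too, and report what fraction of nosZ reads your genomes explain. If binning disappoints, placing those genes in a reference tree will still give broader identifications.

Amplicons on all 60, with separate assays for each clade, would be better if fine seasonal resolution becomes the priority or the student has only a month or two. If you're quoted under about $90 per sample for 3 to 5 Gb, shotgun all 60 and drop the 16S, since pooling by plant still supports assembly.

Before choosing dates, ask the operators for temperature, dissolved oxygen, nitrite and any emissions records, so you include the extremes. Let them know that DNA shows which organisms could reduce nitrous oxide, while rates need activity measurements.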